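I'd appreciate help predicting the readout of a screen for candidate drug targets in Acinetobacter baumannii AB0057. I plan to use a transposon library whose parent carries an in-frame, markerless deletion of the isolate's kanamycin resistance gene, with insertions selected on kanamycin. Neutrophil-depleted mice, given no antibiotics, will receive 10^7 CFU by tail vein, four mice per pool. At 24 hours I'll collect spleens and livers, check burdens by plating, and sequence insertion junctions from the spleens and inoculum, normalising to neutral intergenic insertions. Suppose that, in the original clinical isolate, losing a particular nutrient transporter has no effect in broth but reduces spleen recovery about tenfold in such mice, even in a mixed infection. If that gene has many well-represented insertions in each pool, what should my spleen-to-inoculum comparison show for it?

Your prediction depends first on whether the derivative behaves like the clinical isolate. Removing the resistance gene would have to change the bacterium's need for this nutrient, or its route of uptake, to erase the effect. That is unlikely for an in-frame, markerless deletion of an aminoglycoside resistance gene in untreated mice. Any modest general fitness change is also shared by your neutral insertions and cancels on normalisation.

Neighbouring bacteria can sometimes rescue a mutant in a pool, but the defect persists in mixed infection, which largely answers that concern. Random loss as bacteria seed the spleen could distort individual insertions. However, with 10^7 CFU, neutrophil-depleted hosts and many well-represented insertions, it should add scatter without hiding a tenfold gene-level effect.

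You should see the transporter's insertions depleted about tenfold in spleen relative to inoculum, giving a normalised ratio near 0.1, or a log2 fold change of roughly −3.3. Expect this across most insertions and mice, although those at the extreme end of the gene may retain function and look neutral.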